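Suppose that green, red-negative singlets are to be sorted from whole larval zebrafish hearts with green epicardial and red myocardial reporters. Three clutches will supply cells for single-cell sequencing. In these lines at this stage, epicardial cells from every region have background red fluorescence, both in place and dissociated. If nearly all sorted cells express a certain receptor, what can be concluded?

Solution. An absolute requirement removes cells before anyone examines them. Such requirements distort a result when one class of true cases tends to fail, as when a high microarray score threshold discards real DNA deletions that span few probes.

Here that would require epicardial cells with red signal. They exist in tcf21:NLS-EGFP; myl7:mCherry-CAAX hearts at 96 hours, where some ventricular epicardium is faintly red. A strict gate there depletes the ventricle and probably favours the outflow tract, so double positives must be located by imaging and kept.

In the stated lines, however, epicardium from every region sits at background. The red gate therefore has no regional class to remove. Sort as planned, with the ordinary nonfluorescent and single-colour controls. The result would support the conclusion that the receptor is widely expressed among the epicardial cells recovered from these hearts.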